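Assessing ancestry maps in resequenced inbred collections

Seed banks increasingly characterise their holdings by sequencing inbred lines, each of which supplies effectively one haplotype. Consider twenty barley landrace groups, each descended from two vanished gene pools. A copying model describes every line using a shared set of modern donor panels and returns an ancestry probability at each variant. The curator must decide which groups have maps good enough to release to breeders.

Sequencing inbred lines largely removes phasing problems, but the gene pools are still recognised only through donors. Where no panel is nearer to one pool than the other, even a deep split is poorly resolved. Ordering real groups by Fst between pools may therefore predict expected accuracy little better than shuffling them.

A more useful ordering comes from the panel contrast Rst. Reconstruct pools a and b by allotting segments to their most probable origin, omitting groups whose minor pool is almost absent. Estimate Fst, denoted F, between each pool and each panel p with the Weir–Cockerham estimator and site-specific counts. Then calculate:

Rst = mean over p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Because the value depends on the panels included, compare groups on a common set. Review the lowest before release, however decisive their probabilities appear, since weak donors encourage overconfidence.

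Rst has only a modest association with expected accuracy, and it should not be assumed to transfer to every design. Test it by making artificial mosaics of known lines and fitting them with their source populations removed.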